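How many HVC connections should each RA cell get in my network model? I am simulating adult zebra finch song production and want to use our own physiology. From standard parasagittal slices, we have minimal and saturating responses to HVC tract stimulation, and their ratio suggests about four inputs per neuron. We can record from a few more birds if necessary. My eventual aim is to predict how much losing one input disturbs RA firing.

Remeasure the saturating current in obliquely cut slices before fixing that parameter. Although HVC and RA are similarly far lateral, the fibers between them can run out of a parasagittal slab. Your ratio counts only survivors, and an undercount would exaggerate each input's share of the drive in your model.

Bisect each new brain and section one half as before. Attach the other by its midline surface to a wedge of about 26°, with the dorsal side at the low end. Make 300 µm slices and record both sets identically, at −70 mV with fast inhibition blocked, stimulating roughly 1 mm above RA. A response is saturated only when three times the stimulus leaves it unchanged.

If the wedge raises saturating currents while single-fiber responses stay similar, use the wedge data. The angle rests on anecdotal evidence, so if nothing improves, verify the slope's direction and try nearby values.

Then calculate inputs as maximal current divided by mean adult single-fiber current. This assumes linear addition and still misses cut axons, so run your simulation with higher counts too.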